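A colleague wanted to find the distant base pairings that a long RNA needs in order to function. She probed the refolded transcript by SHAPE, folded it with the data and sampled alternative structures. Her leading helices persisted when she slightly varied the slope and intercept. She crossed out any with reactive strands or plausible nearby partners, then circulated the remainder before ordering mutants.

Her checks all reuse reactivities from the dominant refolded conformation, where functional pairings that are transient or need proteins may be absent. She should also fold the full sequence without SHAPE or a distance limit, then reserve tests for shared helices and those unique to each fold. Within each group she should rank by pairing probability, without demoting candidates for reactive strands or nearby partners. How often this uncovers real contacts is poorly established, so rescue by compensatory mutation should decide each case.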